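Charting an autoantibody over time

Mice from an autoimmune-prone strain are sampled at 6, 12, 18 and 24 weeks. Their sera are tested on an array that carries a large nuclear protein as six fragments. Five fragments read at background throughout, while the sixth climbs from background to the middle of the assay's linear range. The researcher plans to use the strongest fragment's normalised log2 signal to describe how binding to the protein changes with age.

The plan is sound. A strongest-fragment score misleads when one region is high from the outset and stays level, covering up changes in weaker regions. Such data call for a mean of all the log signals. Here the only reactive fragment begins at background and rises within the linear range, so the maximum follows the very response being studied.

For each mouse and age, record the largest of the six log2 values. Subtract that animal's six-week score from its later scores. Average these differences across mice at each age, and plot them with confidence intervals. A difference of d represents a 2^d-fold change in signal. Any formal test of age should account for repeated sampling of the same animals.

Averaging the fragments would mix one response with five background readings and shrink the log change to about a sixth of its size. The researcher should keep the maximum and name the reactive fragment in the figure legend, so that readers know where the binding was detected.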